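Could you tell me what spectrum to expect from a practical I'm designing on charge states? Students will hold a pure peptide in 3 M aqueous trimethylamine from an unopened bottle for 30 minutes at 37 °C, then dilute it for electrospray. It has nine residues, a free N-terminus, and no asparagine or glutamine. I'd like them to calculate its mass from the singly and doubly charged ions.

Most people would worry about side-chain deamidation in warm base, but your peptide lacks both residues that undergo it.

I'd look instead at the huge excess of a reagent assumed to do just one thing. Minor active ingredients in such a reagent can alter a sample, leaving less of the starting form and more kinds of molecule. Protein made in blood cell lysate, for example, can pick up phosphates from the lysate's enzymes, and so behaves differently in a later degradation assay.

Your base is the possible carrier, and the N-terminus is the exposed group. Students may get two masses from one pure compound and decide that it is contaminated.

Trimethylamine can contain formaldehyde even when newly opened, and this condenses with the N-terminus to add 12.000 Da. Expect the unmodified ions, and be ready for companions 12 m/z units above the singly charged ion and 6 above the doubly charged one. Their height will have to be measured. To suppress them, add n-propylamine to about 0.24 M in your 3 M solution, and let it stand for 20 minutes at room temperature before the peptide goes in. Rehearse once with treated base, untreated base and no base. Only the untreated base should give the extra pair.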